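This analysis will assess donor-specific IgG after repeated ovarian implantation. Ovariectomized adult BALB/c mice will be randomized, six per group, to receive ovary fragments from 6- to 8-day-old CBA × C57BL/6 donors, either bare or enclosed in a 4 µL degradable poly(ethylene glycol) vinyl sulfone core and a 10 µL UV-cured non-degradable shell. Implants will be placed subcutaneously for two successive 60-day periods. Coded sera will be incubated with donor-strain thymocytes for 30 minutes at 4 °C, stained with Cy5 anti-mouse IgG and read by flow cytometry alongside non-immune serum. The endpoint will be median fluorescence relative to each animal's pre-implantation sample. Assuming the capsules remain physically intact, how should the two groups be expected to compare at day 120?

I picture a bare fragment first. Within days, host vessels grow in and donor antigen reaches the draining nodes. Could the response be too weak to detect? BALB/c is H-2d and the donors are H-2k/b, so the host meets two foreign haplotypes, and the second implant boosts its memory cells. Most thymocytes carry modest class I, but boosted serum should still shift their median clearly.

An encapsulated cell instead experiences brief UV exposure, then lives by diffusion. Might it die and merely look protected? Small neonatal follicles have modest oxygen needs, and a 14 µL capsule has a radius of roughly 1.5 mm, so I expect some loss, with wholesale death unlikely. As follicles grow, the core yields while the shell keeps donor leukocytes in and host cells out.

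Could shed antigen sensitize the host anyway? Peptides can escape, but antibodies that stain live thymocytes require native surface antigen, most of which stays on cells and vesicles trapped in the gel. The soluble remainder is unlikely to rival two inflamed, rejecting grafts.

At day 120, I expect clearly elevated donor-specific IgG with bare implants, while encapsulated recipients stay at or near their pre-implantation and non-immune levels.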